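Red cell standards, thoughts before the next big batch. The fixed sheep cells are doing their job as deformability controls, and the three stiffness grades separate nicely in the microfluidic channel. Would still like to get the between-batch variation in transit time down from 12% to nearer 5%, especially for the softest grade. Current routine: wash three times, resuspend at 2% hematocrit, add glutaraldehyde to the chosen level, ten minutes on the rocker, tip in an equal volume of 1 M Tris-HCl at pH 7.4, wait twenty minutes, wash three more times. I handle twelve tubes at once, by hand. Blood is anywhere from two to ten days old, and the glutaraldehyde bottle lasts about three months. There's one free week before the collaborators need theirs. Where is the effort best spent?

I'd spend the week on blood age and the glutaraldehyde dose, then tidy up the timing and quench. The softest grade retains most of the cells' own mechanics, so two to ten days of storage is my leading suspect. Fix at one age, say day two or three, from the same donor or pool. Plotting old transit times against blood age and bottle age first costs nothing and may settle it.

At low concentrations the cells consume a good share of the glutaraldehyde, so dose per cell matters. Set cell numbers by count instead of pellet volume, and use single-use EM grade ampoules from one lot, diluted that day. Adding cells to an equal volume of double-strength fixative, ending at 2% hematocrit, avoids local overdosing. Fresh stock may fix harder, so the grades need rechecking.

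Twelve tubes by hand could easily put a minute's spread into ten. Better to fix each grade in one vessel and aliquot afterward, or stagger starts and stops by 30 seconds, at a set temperature. The Tris is in ample excess, but 1 M is strongly hypertonic, and lightly fixed cells may shrink while crosslinking finishes. Nor is stronger necessarily faster: an amine hydrochloride brings salt, which can slow lysine's reaction with glutaraldehyde and might do the same for Tris. Worth comparing with roughly isotonic Tris-saline, about 100 mM Tris, followed by prompt washing. To check speed, assay residual aldehyde over the first 20 minutes in cell-free mixtures, using a few Tris concentrations and a dilute one with NaCl added to match your current quench's salt.

Day one goes to the records and to running one existing batch repeatedly. If that alone varies by nearly 5%, the channel, pressure or temperature needs attention first. On days two and three use the softest grade only, in triplicate, comparing young and old blood, old and fresh fixative, and the two quenches. Days four and five are for three independent preparations with the winning routine, leaving time for the real batch.

If you still can't reach 5%, make one large pooled lot per grade, send its measured transit time with it, and keep reference aliquots to track drift and normalize later batches.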